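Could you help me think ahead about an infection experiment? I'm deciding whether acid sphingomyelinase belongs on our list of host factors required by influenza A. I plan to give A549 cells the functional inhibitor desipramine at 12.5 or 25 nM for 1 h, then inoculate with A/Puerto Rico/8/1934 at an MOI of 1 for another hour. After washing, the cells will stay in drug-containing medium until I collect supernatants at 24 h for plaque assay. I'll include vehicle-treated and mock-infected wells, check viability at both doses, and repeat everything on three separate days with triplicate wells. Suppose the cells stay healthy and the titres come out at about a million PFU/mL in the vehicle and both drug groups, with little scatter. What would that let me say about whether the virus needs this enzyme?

Let's start with what has to differ between our drug and vehicle wells. For equal titres to tell us anything, the drug wells must have much less acid sphingomyelinase activity. The cells, inoculum and plaque assay are matched, so their errors should largely cancel, but none of that establishes that we inhibited the enzyme.

Desipramine works indirectly. As a lipophilic weak base, it accumulates in lysosomes and displaces the enzyme from their inner membranes, after which proteases degrade it. This usually takes roughly 5 to 25 micromolar in the medium. We are planning 12.5 or 25 nanomolar, several hundred to a thousand times less.

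Could lysosomal trapping make up the gap? It concentrates the drug considerably, but the usual micromolar doses already rely on that same trapping, so we can't count it twice. Leaving the drug on for 24 hours is unlikely to bridge such a gap either, and entry happens within the first few hours anyway.

We might worry that partial inhibition leaves enough enzyme to support the virus. That would matter even at a proper dose, but here we should expect nearly all the activity to remain. Healthy cells and tightly matched titres are just what an inactive dose would give.

So we could say only that 12.5 to 25 nM desipramine does not change yield, and we could neither list nor exclude the enzyme. We should check whether nM was a slip for µM, then test roughly 5 to 25 µM, rechecking viability and measuring enzyme activity in parallel wells at inoculation and harvest. Unchanged titres despite strong inhibition would argue against a requirement in these cells. A fall would need confirmation by SMPD1 knockout and rescue, because micromolar desipramine can also disturb the endosomal acidification that influenza needs.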